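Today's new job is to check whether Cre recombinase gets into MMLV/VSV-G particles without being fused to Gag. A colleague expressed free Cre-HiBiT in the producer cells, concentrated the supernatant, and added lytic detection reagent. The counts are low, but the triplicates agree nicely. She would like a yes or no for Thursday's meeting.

Most people would subtract a medium blank and say yes. But these particles can generate lytic signal without any tag, which particle-free blanks miss, and that could explain all her counts. I need three independent, identically prepared batches with untagged Cre on the same plate. Using buffer-subtracted readings in the linear range, I will calculate tagged signal minus untagged signal scaled to equal p30 capsid input. Unless the remainder exceeds three standard deviations of those scaled untagged batches, I will tell her Cre is undetected above particle background.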